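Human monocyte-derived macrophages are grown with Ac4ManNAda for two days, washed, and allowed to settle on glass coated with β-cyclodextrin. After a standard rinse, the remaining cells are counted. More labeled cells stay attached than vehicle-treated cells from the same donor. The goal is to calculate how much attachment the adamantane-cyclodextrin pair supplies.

Let B be baseline retention, A any change in the cell's own adhesiveness, and R host-guest recognition. Assuming these roughly add, vehicle cells give B and labeled cells give B + A + R. Subtracting leaves A + R.

A cannot be assumed zero. In RAW 264.7 macrophages, Ac4ManNAda alone (400 µM, 48 hours) increases CD11b and brings CD86 and F-actin near lipopolysaccharide (LPS) levels, without inducing nitric oxide.

Matched glass lacking cyclodextrin removes R, so:

R = labeled retention on cyclodextrin − labeled retention on control glass.

A = labeled retention on control glass − vehicle retention on control glass.

Preblocking the coating with amantadine should remove much of R.

To trace A, measure those markers without cyclodextrin after vehicle, Ac4ManNAda, amantadine or adamantanecarboxylic acid (up to 800 µM), fivefold ManNAc, dose-matched Ac4ManNAc, and LPS. A response to free tags but not sugars implicates adamantane. In RAW 264.7 cells, free tags partly mimic labeling and ManNAc does not. That evidence covers one mouse line, so run these controls on your donors' cells.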